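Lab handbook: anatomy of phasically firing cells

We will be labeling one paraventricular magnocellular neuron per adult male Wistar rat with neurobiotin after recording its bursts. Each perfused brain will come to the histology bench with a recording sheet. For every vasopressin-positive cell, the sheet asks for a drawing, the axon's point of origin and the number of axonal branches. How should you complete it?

1. Cut serial 70 μm sections and screen alternate ones with fluorescent streptavidin (1:1000) until label ends. Record the rostrocaudal span, since axons fill incompletely. Over 1.4 mm is a workable standard.
2. Image vasopressin and vesicular glutamate transporter 2 (vGluT2) before diaminobenzidine development, whose deposit obscures fluorescence.
3. Develop the full series and trace every process at 100×. Good fills show about two to four axon-like origins on the soma or proximal dendrites, so stopping at one can miss half or more.
4. Identify main axons by their route laterally past the fornix, then ventromedially toward the pituitary. List their branches as collaterals, which add no origins.
5. Score other independent processes as "axon-like" if they travel far without tapering, form extensively branched thin bead strings, or contain vGluT2. Calling them axons would require confirming separate initial segments.
6. Keep remaining short, finely beaded processes ambiguous, since dendrites can bead too.
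7. Count continuously traced qualifying origins, as detached fragments may belong to another cell. Write "multiple" for two or more, "one detected" for one, and otherwise "unresolved." Enter origins and branch points by class, with and without ambiguous processes.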